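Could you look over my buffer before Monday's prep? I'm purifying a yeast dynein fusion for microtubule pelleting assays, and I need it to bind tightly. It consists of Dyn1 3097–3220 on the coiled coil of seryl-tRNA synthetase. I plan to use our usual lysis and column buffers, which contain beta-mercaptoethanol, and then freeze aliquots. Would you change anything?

Your usual buffers are fine. Reducing agents are a problem for the native-stalk fusion Dyn1 3019–3309 when it is cross-linked through K3077C and A3250C. That protein needs its disulfide for full strong binding, and beta-mercaptoethanol or DTT breaks it. Yours is the 3097–3220 graft, which has no engineered disulfide and binds microtubules well after purification with reductant. Lyse the cells, run the column and freeze aliquots as planned, then clear a thawed aliquot by centrifugation before the pelleting assay. Leave the beta-mercaptoethanol in on Monday.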